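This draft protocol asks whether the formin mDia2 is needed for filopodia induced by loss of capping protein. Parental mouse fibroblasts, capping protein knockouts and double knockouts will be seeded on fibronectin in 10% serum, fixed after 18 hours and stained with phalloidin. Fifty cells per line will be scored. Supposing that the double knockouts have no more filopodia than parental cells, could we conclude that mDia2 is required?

Comments: The inference credits an absence to one intervention, while all samples share a condition that might produce the same absence. Where the surroundings already block a response, removing an essential component and removing an irrelevant one look alike.

Fibronectin can impose that block. Fibroblasts lacking only capping protein already show no filopodial excess on it, and instead become packed with stress fibers and enlarged adhesions. Increased membrane tension is the probable, though unmeasured, link. You could thus call mDia2 essential when it contributes nothing.

The single knockouts do form numerous filopodia on bare glass or poly-L-lysine, so adhesiveness must be varied before the double knockouts can be interpreted.

1. Prepare bare glass, poly-L-lysine (initially 0.01% for 30 minutes, then water rinses) and fibronectin (20 µg/mL for one hour).
2. Seed parental cells and two clones of each knockout sparsely on all three, in constant serum.
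3. Pilot the timing, then fix gently in prewarmed 4% paraformaldehyde for 20 minutes.
4. Infer a requirement only on a surface where single knockouts clearly exceed parental cells and double knockouts lose that excess.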